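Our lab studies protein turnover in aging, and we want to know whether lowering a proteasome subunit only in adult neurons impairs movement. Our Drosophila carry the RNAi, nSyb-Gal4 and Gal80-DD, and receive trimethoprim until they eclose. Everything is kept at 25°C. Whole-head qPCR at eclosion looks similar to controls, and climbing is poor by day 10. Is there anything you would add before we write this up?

A climbing score reflects everything that has happened to a fly's neurons since they formed. At 25°C, Gal80-DD restrains nSyb-Gal4 incompletely even with trimethoprim, so your score may include days of larval and pupal knockdown. Head qPCR can still look normal because non-neuronal tissue supplies the same transcript.

I would repeat the experiment before writing. Grow experimental and control-hairpin flies at 18°C on food containing 1 mM trimethoprim, keeping the pupae cold too. At eclosion, change to plain food and 25°C. Measure climbing on the first day and at weekly intervals, using a minimum of five vials of 10–15 males for each genotype. Your claim needs equal performance at first, followed by divergence.

Replace qPCR as your leak test with staining for ubiquitinated protein aggregates. Compare larvae from 18°C and 25°C, each with and without drug, and then stain newly eclosed and aged brains. This can reveal damage that reporters and eclosion counts miss. Experience with the approach is limited, and mild defects can persist despite cooling, so report any that you find.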